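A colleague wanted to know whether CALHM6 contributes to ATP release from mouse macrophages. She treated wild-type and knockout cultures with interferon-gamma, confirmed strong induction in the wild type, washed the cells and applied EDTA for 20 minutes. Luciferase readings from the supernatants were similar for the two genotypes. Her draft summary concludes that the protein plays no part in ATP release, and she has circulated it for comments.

The conclusion does not follow, because this outcome is expected even from cells capable of CALHM6-dependent release. Brief chelation opens CALHM1 but is insufficient for CALHM6. The likely explanation is that CALHM6 sits largely within the cell until recruited, so strong induction does not establish surface availability.

She should repeat the comparison over three hours of stimulation in normal calcium-containing medium. Resting macrophages, at about 150,000 per well of a 48-well plate, should receive 50 µg/ml poly(I:C), 100 ng/ml LPS and 1 mM ARL 67156 simultaneously. The last compound limits ATP degradation and also goes into unstimulated wells. The cultures then stay at 37°C with no washes or medium changes.

After luciferase measurement against medium-matched nanomolar standards, she should report (stimulated − unstimulated wild type) − (stimulated − unstimulated knockout). LDH and spiked ATP controls will reveal lysis or loss of signal.

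Support for these conditions is limited, and it does not show that calcium is required. Using preactivated cells is untested and would need both stimuli during collection, plus a pilot time course.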